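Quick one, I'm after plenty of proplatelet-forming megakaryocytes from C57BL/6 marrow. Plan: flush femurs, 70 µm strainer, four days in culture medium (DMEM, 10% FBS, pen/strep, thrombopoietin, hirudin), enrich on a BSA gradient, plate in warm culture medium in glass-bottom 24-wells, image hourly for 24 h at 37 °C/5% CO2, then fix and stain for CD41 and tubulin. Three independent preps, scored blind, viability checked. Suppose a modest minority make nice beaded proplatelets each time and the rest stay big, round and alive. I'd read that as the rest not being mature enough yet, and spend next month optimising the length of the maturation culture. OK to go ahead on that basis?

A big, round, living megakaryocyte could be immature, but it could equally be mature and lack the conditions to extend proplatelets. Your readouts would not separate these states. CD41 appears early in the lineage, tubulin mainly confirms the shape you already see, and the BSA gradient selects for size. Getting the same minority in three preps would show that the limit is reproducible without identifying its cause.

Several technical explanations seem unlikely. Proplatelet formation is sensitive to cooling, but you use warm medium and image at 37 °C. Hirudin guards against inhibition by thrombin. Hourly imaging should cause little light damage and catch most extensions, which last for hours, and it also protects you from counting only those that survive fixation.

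What else is the plating medium telling these cells to do? It is your growth medium, and hirudin does not neutralise the mitogens in 10% FBS. Those help while megakaryocytes are building ploidy, but extending proplatelets is a terminal step that probably requires cycling to stop. Fresh serum could therefore keep mature cells round, whichever day you harvested them.

Test that before spending the month. Mature the cells in serum as planned, then wash each prep gently just after the gradient and plate half in complete medium and half in warm serum-free DMEM, with the same thrombopoietin and hirudin. Labs get mixed results from this, so check it across your three preps, using absolute counts and viability so that dying round cells cannot mimic a gain. If more cells extend within 24 hours without serum, immaturity was not the whole explanation.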